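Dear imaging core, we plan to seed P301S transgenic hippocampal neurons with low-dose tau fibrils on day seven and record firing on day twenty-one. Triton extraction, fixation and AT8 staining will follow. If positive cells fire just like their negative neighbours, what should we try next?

Dear colleague, your cells are sorted after a soak that can carry away unanchored material while sparing solid structures. Polyvinyl alcohol fibres show that pattern, looking perfect after water has leached out their blended adhesion peptides. Your inclusions would likewise outlast soluble phospho-tau, so equal firing might mean that both groups are affected.

Extraction can obscure widespread seed-induced AT8. Experience differs among labs, so test seeded against unseeded P301S coverslips, using 4% paraformaldehyde before any Triton. If staining separates them, classify unextracted cells, with diffuse or punctate early pathology as its own group. If both are bright, forgo that group and use MC1, pFTAA or extraction. Please also record unseeded P301S cultures, to see whether your inclusion-negative neighbours really fire normally.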